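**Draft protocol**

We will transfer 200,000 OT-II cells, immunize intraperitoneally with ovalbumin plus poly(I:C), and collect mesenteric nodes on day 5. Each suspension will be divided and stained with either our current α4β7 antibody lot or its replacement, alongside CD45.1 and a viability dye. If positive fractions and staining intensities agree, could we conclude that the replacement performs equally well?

**Comments**

Nonspecific staining of dead cells is the obvious concern, but the viability dye lets you exclude them.

A single late harvest also misses anything that flares and settles beforehand. Here, 50,000–200,000 cells raise the day 3 α4β7+ fraction over that from 5,000, contrary to the competition argument. The excess has vanished by day 5, and CXCR5+ frequency and relative egress are not detectably altered.

Your mice may well pass through that excess, but it misleads only conclusions about the response. Both lots see the same suspension, whatever its history, so agreement would support the replacement.

1. Transfer and harvest as drafted.
2. Stain paired aliquots under identical conditions.
3. Compare live donor cells within each pair, and accept the lot if they agree.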